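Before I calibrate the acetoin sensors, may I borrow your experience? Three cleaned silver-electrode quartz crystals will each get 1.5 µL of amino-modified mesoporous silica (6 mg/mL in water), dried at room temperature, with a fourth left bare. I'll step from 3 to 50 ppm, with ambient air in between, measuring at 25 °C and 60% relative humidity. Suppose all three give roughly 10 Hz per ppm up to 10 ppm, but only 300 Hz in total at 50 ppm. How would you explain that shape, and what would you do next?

Our crystals respond to added mass, whatever its identity. Extending the initial slope predicts 500 Hz at 50 ppm, so we need to explain a missing 200 Hz. A finite supply of binding sites does that naturally: a rough Langmuir curve with a 600 Hz ceiling and half-filling at 50 ppm gives 34 Hz at 3 ppm, 100 at 10 and 300 at 50.

Could water be responsible? Moving from ambient air to 60% humidity can shift porous silica, and the bare crystal would barely show it. With no acetoin binding, however, we would see a similar offset at every step, rather than a response proportional to dose. Taking each baseline at 60% removes that offset.

Could incomplete recovery shrink the last step? We would need roughly 200 Hz of retained material to explain the whole shortfall, which would be obvious as a baseline that failed to return.

We should read the shape as progressive filling of adsorption sites, with a nearly linear range up to 10 ppm and incomplete saturation at 50. Next, we add points at 15, 20, 30 and 40 ppm, include a zero-dose step, and run back down to confirm recovery. We can then use 10 Hz per ppm from 3 to 10 ppm, and a fitted isotherm or sample dilution above that.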